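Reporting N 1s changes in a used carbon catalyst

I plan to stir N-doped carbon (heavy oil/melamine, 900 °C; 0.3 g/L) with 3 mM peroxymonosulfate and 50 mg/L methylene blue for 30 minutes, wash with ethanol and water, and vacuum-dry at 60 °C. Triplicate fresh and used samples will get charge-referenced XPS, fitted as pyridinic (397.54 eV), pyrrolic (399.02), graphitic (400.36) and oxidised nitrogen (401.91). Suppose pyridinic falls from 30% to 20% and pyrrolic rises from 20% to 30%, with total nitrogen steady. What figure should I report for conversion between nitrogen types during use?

Do not report a conversion figure. Report that about 10 percentage points of fitted N 1s area moved from the 397.54 eV component to the 399.02 eV component.

Peroxymonosulfate can oxidise the carbon beside pyridinic nitrogen, giving hydroxypyridine or pyridone groups. This raises the nitrogen binding energy by roughly 1 to 2 eV, into your pyrrolic window, while the ring remains six-membered. It would produce the same matched fall and rise with steady total nitrogen, whereas rebuilding rings at room temperature is much less plausible. Replication and charge referencing cannot separate these assignments. Label the component "pyrrolic/pyridonic", and examine O 1s and C 1s spectra, including a dye-free control, for supporting evidence of oxidation.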